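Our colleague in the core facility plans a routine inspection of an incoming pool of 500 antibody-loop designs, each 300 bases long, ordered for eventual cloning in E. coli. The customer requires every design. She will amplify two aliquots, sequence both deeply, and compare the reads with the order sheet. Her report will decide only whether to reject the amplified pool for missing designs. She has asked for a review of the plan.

The plan is sound. Amplicon reads mislead when they are used to promise how many designs will come back as picked clones. Cloning makes frequencies less even, so that job calls for sequencing the plated transformants.

Her report makes no such promise. It asks only whether required designs are already absent from the amplified material. Cloning cannot restore a design that is not there, so nothing on a plate could overturn a rejection. Preparing and sequencing colonies would add cost without informing this decision.

She should proceed as usual. She should use enough reads that a design present at a usable level would be seen many times, map them against the full order sheet, and list designs with no reads in either aliquot. Before calling a design absent, she should confirm that its reference entry is correct and that its reads were not assigned to a close relative. If required designs are missing, she should reject the pool and request replacements. Otherwise, she should report that it passes this inspection.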